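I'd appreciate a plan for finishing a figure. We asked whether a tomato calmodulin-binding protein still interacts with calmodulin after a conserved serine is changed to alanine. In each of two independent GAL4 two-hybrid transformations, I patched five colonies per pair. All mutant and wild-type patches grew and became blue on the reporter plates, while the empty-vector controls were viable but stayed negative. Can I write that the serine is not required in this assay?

Yes, you can. A handful of colonies becomes misleading when an apparent loss of binding might conceal a small responding minority, and then you would score 50–100 one by one. Your mutant responded in every patch, twice, against clean controls, so that concern does not apply.

Assemble the figure from your existing plates, showing mutant, wild type and controls on both media at the same incubation time. Put the colony counts in the legend. State that the mutant retains the interaction, but avoid claiming unchanged affinity, which would require a quantitative binding measurement.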